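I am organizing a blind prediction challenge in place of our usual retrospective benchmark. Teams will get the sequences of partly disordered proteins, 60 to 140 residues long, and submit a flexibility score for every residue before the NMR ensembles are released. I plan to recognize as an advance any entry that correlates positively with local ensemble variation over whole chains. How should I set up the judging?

That criterion would reward entries that add nothing. Ranking predicted secondary structure as coil > strand > helix already correlates with ensemble variation, and several established disorder and B-factor predictors do not significantly outperform it.

Enter that rule yourself, using PSIPRED. Compute each entry's per-protein Spearman correlations, subtract the rule's, and report the median difference, its confidence interval and a Wilcoxon signed-rank test. Also control for predicted disorder and terminal distance, since the rule is untested against those controls. Regard a median near 0.7 as excellent, and recognize only entries that clearly beat the rule.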